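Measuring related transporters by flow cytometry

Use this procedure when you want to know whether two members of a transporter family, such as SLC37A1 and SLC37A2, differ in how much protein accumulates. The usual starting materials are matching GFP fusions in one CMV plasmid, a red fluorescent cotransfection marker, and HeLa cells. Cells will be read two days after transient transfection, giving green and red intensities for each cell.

1. Move both fusions into a second high-expression vector, leaving the GFP tags as they are. This is the step that matters most. Using one backbone seems fair, but it can limit one protein much more than its relative. The effect is known for human G6PC2 and G6PC1 in rat 832/13 cells, where a wide gap in pcDNA3.1D closes in pJPA5. Counting more cells cannot expose it, because the cytometer faithfully reports whatever each construct produces.

2. Transfect all four constructs on the same day, at the standard dose and a lower one. The lower dose helps reveal whether two proteins look alike only because one has reached a cellular ceiling. Keep the marker constant and make up total DNA with empty plasmid.

3. Use at least two preparations of every construct, since DNA quality can imitate an expression difference.

4. Include marker-only and GFP-only wells to set background and compensation. Choose one detector setting that keeps bright and dim samples in the linear range, because clipping the bright sample would falsely narrow the gap.

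5. Apply the same gate for live, single, red-positive cells throughout. Take the median green intensity and subtract that of marker-only cells, so that the value reflects tagged protein per transfected cell.

6. For each vector and dose, divide the value for the initially dimmer transporter by that for the brighter one. A ratio is needed because a better vector may raise both.

7. Act on the pattern. If the ratio moves toward one only at the standard dose, suspect a ceiling and do not report the proteins as equivalent. If the gap holds in both vectors, measure mRNA and protein turnover before assigning it to the transporters. If the ratio moves toward one at both doses, record the gap as vector-dependent and run further cytometry with the better vector.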